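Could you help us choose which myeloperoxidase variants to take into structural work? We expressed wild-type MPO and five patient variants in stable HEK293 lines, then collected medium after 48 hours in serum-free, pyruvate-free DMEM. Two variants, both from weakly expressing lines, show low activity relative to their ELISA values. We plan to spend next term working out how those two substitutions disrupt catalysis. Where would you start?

First establish that they do. Hydrogen peroxide arising in culture irreversibly inactivates MPO, probably most in weak expressors, and ELISA still counts it. Omitting serum and pyruvate probably worsens this.

Repeat the conditioning in shaded complete medium with catalase, refreshed daily. Titrate from approximately 0.5 µM to a common dose beyond which no line's specific activity improves, and add 50 nM at collection. Immunocapture MPO and wash out the catalase before measuring activity, with antigen measured separately. Pursue only variants whose activity per antigen stays below that of protected wild type.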